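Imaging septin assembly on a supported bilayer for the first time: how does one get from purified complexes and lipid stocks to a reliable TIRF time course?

Make a fluid bilayer by vesicle fusion, then dilute the septins out of high salt onto it while already recording. A good starting mix is 75% DOPC, 20% DOPS and 5% PI(4,5)P2, with about 0.1% of a spectrally separate lipid dye. Dry it from chloroform with some methanol to keep the PIP2 mixed, leave it under vacuum for at least an hour, hydrate to 1 to 2 mM, and sonicate until clear.

Clean coverslips with Hellmanex, rinse thoroughly, and plasma treat just before attaching wells. Add vesicles at about 0.25 mM for 20 to 30 minutes. Citrate buffer near pH 4.8 with KCl helps PIP2 vesicles rupture without calcium, which clusters the lipid. Wash about ten times into imaging buffer, never exposing the surface to air. Check for even fluorescence and recovery after bleaching, and use the bilayer within a few hours.

Keep the septins in about 300 mM KCl, spin out aggregates, and remeasure the concentration. Around 10 to 20% labeled complexes is plenty. Dilute immediately before use to a final 50 mM KCl, 20 mM Tris or HEPES at pH 7.4, 2 mM magnesium chloride and 1 mM DTT, with an oxygen scavenger and Trolox. Count the salt carried over from the stock, or a protein titration becomes a salt titration too.

Try 10, 50 and 200 nM complexes. Go down to a few nanomolar to follow individual filaments, while the high end suits dense networks. Focus on the lipid channel, engage focus lock, and record a baseline. Use 50 to 100 ms exposures at low power every 2 to 5 seconds for 20 to 30 minutes, or subsecond intervals for annealing events. Finish on an unexposed field to check for photodamage.

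Include a DOPC-only bilayer, which should bind very little. If preformed bundles land from solution, lower the protein or raise KCl to 100 mM. If nothing binds, suspect old PIP2 first.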